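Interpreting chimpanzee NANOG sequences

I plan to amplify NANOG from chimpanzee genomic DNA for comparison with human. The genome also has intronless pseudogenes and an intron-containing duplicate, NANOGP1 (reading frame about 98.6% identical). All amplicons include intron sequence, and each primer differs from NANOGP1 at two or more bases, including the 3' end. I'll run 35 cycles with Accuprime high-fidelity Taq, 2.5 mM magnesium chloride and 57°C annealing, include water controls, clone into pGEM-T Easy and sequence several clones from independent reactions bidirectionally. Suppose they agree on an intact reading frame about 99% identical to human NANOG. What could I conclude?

The main question is which locus your clones came from. Requiring intron sequence excludes the processed pseudogenes, leaving NANOGP1. An intact frame and 99% identity would not exclude it on their own, since the duplicate is so similar, so your primers carry much of the argument.

Two or more mismatches in each primer, including the 3' end, normally discriminate strongly. There is a wrinkle, though: the high-fidelity Accuprime blend contains a proofreading enzyme that can trim a mismatched 3' base, and 35 cycles at fairly permissive magnesium could let some NANOGP1 through. To mislead you, however, the duplicate would have to outcompete a perfectly matched template, present at the same copy number, in every independent reaction. Leakage would much more plausibly give a minority of distinct clones. At 98.6% identity, the two reading frames differ at roughly a dozen positions, with further differences in the introns, so you would notice a mixture or a chimera. Uniform clones argue strongly against this problem.

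Human DNA contamination is also worth considering, because your primers would probably amplify it and water controls would miss contamination of the chimpanzee sample itself. But that would give an essentially human sequence. A reproducible difference of about 1% is well above ordinary human variation and in the range expected between these species.

You could reasonably conclude that you have sequenced the chimpanzee NANOG orthologue, and that it has an intact, highly conserved reading frame consistent with a functional protein. Differences shared by independent reactions can be treated as real, although one animal cannot show that they are fixed between species. In the write-up, show that the clones carry the NANOG bases at the positions distinguishing it from NANOGP1, including intronic ones, which confirms the locus using data you will already have. Expression and protein activity would need their own evidence.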